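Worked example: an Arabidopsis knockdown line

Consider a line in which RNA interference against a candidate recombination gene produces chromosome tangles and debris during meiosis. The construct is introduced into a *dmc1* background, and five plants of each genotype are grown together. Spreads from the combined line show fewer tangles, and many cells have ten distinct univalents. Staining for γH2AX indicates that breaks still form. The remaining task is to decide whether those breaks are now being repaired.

Counting cells with ten univalents would risk mistaking an improved appearance for repair. Pieces of a broken chromatid are thought to remain tethered to the sister, so the revealing moment comes when sisters separate.

Begin by searching slightly older buds for anaphase II and early telophase II figures. Obtain some 50 each from wild type, the knockdown, *dmc1* and the combined line, leaving metaphase II out of this total. Calculate each plant's proportion of fragmented cells, and grade severity by fragments and bridges. Whole chromosomes distributed unequally do not count as damage. Then open siliques and count seeds.

Two contrasting outcomes illustrate the reasoning. If the combined line matches *dmc1* in its scarcity of late fragments and approaches its modest seed yield, repair has been restored, given that breaks form. If fragments appear in nearly all late cells and seed yield stays below that of *dmc1*, the defect persists, although some breaks may have been mended. To learn whether any improvement depends on recombination, remove RAD51 or XRCC3 as well and look for a return of severe damage.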